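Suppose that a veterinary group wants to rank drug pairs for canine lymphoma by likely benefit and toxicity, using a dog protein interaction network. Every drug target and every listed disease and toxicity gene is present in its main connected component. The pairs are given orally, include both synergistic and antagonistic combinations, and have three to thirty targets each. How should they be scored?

The usual worry, that genes will be missing from a dog network, is answered by their all being present. More important is that the sets being scored differ in size, for quantity can inflate a measure meant to reflect behavior. Dense-boned mice can show high bone-breakdown markers despite feeble resorbing cells, probably because they have so many.

Numerous or central targets might similarly bring a pair near any gene list, making a good treatment look toxic. On human networks, synergistic pairs without warnings tend to lie closer than antagonistic, flagged pairs to both disease and toxicity genes. The explanation is untested, and in dogs the pattern itself is only a suspicion.

Do not score closeness as risk. Check it against unrelated gene sets and random targets matched for number and degree. For ranking, try a random walk with restart probability 0.5, followed by separate disease and toxicity enrichment of non-seed genes above the elbow. Validate against known canine outcomes, and withhold heart and nerve predictions, which can remain reversed in the human analysis.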